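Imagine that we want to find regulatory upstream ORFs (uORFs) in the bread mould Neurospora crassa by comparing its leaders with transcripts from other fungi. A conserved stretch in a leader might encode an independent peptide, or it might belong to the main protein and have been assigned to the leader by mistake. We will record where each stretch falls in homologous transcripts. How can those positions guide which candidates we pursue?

Begin with what a record represents. It is one model of one transcript, and a gene can contribute several. Suppose each record places the candidate inside the main ORF with probability p. Assuming independence for simplicity, the chance of at least one fusion among n records is 1 − (1 − p)^n. For any positive p, this approaches one as the database grows. Rejecting candidates for having fusions therefore penalizes well-sampled families.

The proportion does not grow in that way. With F fused and S separate records, estimate p as F / (F + S). This describes the database, and says nothing direct about RNA abundance.

Next assume that protein fragments usually have higher p than regulators. The boundary must come from known examples. In flowering plants, the regulatory S-adenosylmethionine decarboxylase uORF reaches about a quarter, and 0.3 retains known regulators, though it has not been shown to beat other filters. Suspected fragments also reach values near a quarter, so the separation is incomplete. For fungi, this plant evidence is a reason to check, as follows.

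1. Search fungal RefSeq transcripts with each uORF by tBLASTx, permitting E-values up to 2000. Include known fungal regulators, such as the arginine attenuator peptide.
2. Keep transcripts whose largest ORF matches the corresponding main ORF in frame with E below 0.1.
3. Assign matches inside that ORF, in any frame, to F and the remainder to S. Require at least ten transcripts and calculate the ratio.
4. Require peptide conservation in at least three orders. Using one sequence per order, require median pairwise Ka/Ks below 0.5 and significantly below a simulated null (q < 0.05).
5. Inspect protein records and splice variants, tolerating fusions in a few species and flagging widespread ones.

Set aside ratios of 0.3 or more only after confirming that the fungal controls fall below that line, and carry widely fused or borderline survivors forward as open cases.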